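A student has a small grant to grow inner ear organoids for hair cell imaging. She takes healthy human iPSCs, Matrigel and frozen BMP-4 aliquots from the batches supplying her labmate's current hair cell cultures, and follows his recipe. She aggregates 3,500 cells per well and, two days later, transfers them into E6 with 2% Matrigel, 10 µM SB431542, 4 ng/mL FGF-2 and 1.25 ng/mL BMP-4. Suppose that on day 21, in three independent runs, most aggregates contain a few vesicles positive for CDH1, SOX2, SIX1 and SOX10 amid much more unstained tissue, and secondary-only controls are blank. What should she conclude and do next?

A few marker-positive vesicles within a much larger mass is what a working inner ear differentiation would be expected to look like at day 21. Only part of the surface ectoderm becomes otic placode and pinches off. Other cells become mesenchyme, neurons, glia or skin, and the surrounding tissue may help the vesicles develop. Its abundance does not by itself indicate poor induction.

The vesicles could in principle be something else, but the alternatives fit poorly. Neural rosettes express SOX2 but generally lack CDH1 and SIX1. Neural crest expresses SOX10 but does not normally form CDH1-positive vesicles. Epidermal cysts express CDH1 without the rest of this combination, and SOX10 argues against most other placodes. Blank secondary-only controls make autofluorescence and secondary antibody binding unlikely. They do not validate the primary antibodies, but four markers converging on the same discrete epithelia would be an improbable artefact.

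The BMP-4 dose is the other natural suspect, since its optimum may vary with cell line and reagent potency, though labs' results differ on how much each matters. Too little would favour neural tissue, and too much would favour epidermis or other non-otic fates. Here, however, the cells, Matrigel and BMP-4 come from batches already producing hair cells with the same recipe, and vesicles have appeared in most aggregates across three runs. A titration would spend a small grant on a problem for which there is no evidence. Some vesicles may still become nonsensory epithelium, so the eventual yield is uncertain, but only further culture will settle that, and imaging does not require the whole aggregate to be sensory.

She should conclude that otic induction has very probably worked and carry the remaining aggregates through her labmate's maturation schedule unchanged, imaging hair cells at the age when his cultures normally show them.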